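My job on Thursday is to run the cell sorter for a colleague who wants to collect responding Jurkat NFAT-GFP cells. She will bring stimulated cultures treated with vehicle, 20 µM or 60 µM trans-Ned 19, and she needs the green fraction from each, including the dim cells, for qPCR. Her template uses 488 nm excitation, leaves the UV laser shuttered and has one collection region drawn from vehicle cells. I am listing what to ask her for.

I need parental Jurkat cells without GFP, stimulated and washed like hers, in vehicle and at both drug concentrations. Trans-Ned 19 can show up in the green detector despite the shuttered UV, so her single region could collect more nonresponders as the dose goes up.

Before each sort, I will run the parental tube with the same concentration and start the collection region at its 99.5th percentile. I do not know how much our sorter sees, so I will keep her shared region only if those tubes show no shift.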